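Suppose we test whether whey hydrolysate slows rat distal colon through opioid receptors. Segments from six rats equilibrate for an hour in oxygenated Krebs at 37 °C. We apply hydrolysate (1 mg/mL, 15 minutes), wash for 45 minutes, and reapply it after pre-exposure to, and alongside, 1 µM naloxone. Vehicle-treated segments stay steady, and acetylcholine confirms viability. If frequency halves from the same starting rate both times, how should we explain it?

If opioid receptors carried this response, I would expect naloxone to shrink the second slowing, so I need to check whether anything could hide a real block. Naloxone might change spontaneous frequency itself, for instance by removing endogenous opioid tone. To disguise a block, though, it would have to supply a slowing about as large as the one it prevented. The starting rate is the same both times, including after naloxone pre-exposure, so there is no sign of that. The restored baseline and steady vehicle segments also argue against carryover or rundown, and desensitisation would have made the second response smaller.

Could the naloxone simply be outcompeted? Its affinity is roughly in the low nanomolar range at mu receptors and up to tens of nanomolar at delta and kappa receptors. At 1 µM it should shift agonist sensitivity by tens to hundreds of times. The hydrolysate would have to be far above a saturating concentration for the response to survive untouched. Whey-derived opioid peptides are weak agonists and only a small fraction of this mixture, so I find that unlikely.

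I would therefore explain the halving as a reversible, repeatable, naloxone-insensitive inhibition that doesn't require classical opioid receptors under these conditions. A minor opioid contribution could escape detection, but the main effect runs through another pathway. This experiment doesn't tell me whether that involves enteric nerves, pacemaker cells or the muscle itself, and repeating it with tetrodotoxin would be a sensible way to start separating them.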